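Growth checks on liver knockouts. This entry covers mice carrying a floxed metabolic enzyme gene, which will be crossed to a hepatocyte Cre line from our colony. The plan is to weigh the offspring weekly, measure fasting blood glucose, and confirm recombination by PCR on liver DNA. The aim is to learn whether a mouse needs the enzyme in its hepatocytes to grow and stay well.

A deletion band shows only that some cells recombined, and healthy animals may retain undeleted tissue. In mouse intestinal epithelium, complete Lsd1 deletion causes poor weight gain and usually diarrhea, yet patchy knockouts can look healthy. That example does not establish the same effect in liver, so proceed as follows.

1. Record the driver's stock number or allele before breeding, because similarly named lines can delete differently.
2. Stain sections from several lobes for the enzyme, alongside Cre-negative littermates. This matters most, because it reveals patches of positive hepatocytes that the band cannot.
3. If patches remain, limit your conclusion to partial loss. Those mice cannot show that complete loss is harmless.
4. Results differ between labs, so raise small cohorts with the current driver and a fully deleting one side by side, each with littermate controls. Compare weight and glucose. A deficit with only one driver means the choice matters here.
5. Breed the main cohort with a driver that staining shows removes the enzyme from all hepatocytes.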